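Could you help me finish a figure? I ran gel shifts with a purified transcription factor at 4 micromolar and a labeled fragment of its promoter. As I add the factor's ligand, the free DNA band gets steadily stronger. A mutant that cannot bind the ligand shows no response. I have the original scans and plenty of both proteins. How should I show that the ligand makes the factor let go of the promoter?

First find where the extra free DNA came from. On uncropped scans, divide free, discrete complex, well and smear signals by the DNA-only lane's total. One minus their sum is missing material. Release should shrink the complex. If it holds while well or missing signal falls, your ligand may just be preventing protein-DNA precipitation. Your mutant cannot decide this, because both effects require ligand binding.

Then spin out precipitate and measure Kd in solution without ligand, with saturating ligand, and with a nonbinding analogue. Claim release only if Kd rises clearly beyond replicate uncertainty and the analogue's effect.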